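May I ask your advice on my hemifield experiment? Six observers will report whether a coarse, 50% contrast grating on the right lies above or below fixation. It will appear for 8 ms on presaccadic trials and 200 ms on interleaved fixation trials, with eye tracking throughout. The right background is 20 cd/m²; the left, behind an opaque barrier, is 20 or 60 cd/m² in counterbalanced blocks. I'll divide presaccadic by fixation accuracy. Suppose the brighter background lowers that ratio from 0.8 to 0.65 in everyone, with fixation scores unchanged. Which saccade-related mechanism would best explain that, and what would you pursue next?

The grating's signal passes first through the eye. The barrier keeps left-field light off the right screen, but intraocular scatter, pupil constriction and neural adaptation can still alter sensitivity, with or without a saccade. Scatter alone probably costs only a few percent of contrast, as a rough estimate, but the combined effect is unmeasured.

That signal then becomes a binary choice. A coarse, 50% contrast grating shown for 200 ms is far above threshold, so fixation accuracy will be near 100% even if sensitivity halves. The 8 ms flash supplies one twenty-fifth of the exposure and falls where accuracy responds steeply to sensitivity. Dividing by a ceiling score corrects nothing: the ratios simply represent about 80% and 65% correct, roughly a halving of d′. A general loss of that size would be completely hidden in the fixation trials.

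No saccade-related mechanism could therefore be inferred. The result would show that the brighter background impairs localisation of a brief presaccadic flash. Next, measure contrast thresholds with identical 8 ms gratings during fixation and before saccades at both luminances, matching retinal position and flash-to-saccade timing. Equal proportional threshold rises would indicate a general visual effect. Only a larger presaccadic rise would justify pursuing an interaction between remote luminance and saccadic suppression.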